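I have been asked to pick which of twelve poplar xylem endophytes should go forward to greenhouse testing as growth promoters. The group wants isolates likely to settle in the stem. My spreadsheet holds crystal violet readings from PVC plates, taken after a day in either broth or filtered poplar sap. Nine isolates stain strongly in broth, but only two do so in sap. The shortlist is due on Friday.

I cannot reject the other seven yet. Bare plastic lacks the vessel wall's cellulose, so capable colonizers may look negative in sap despite growing. I will retest on glass with and without carboxymethyl cellulose–dopamine, which can increase coverage severalfold. Coating takes 20 mg/mL conjugate plus 20 µL of 1 M NaOH per mL, a night at 37°C, and three rinses. I will check growth and rank by stained area fraction, corrected for matched cell-free blanks. Support for this is limited, and absent for coated PVC, so the shortlist waits for that comparison.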